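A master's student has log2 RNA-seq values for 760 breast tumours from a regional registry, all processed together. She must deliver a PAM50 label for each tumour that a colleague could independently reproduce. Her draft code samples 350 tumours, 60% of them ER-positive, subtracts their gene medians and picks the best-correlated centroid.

1. Will her colleague's own sample give identical labels?

No. Roughly 5% will differ, because slight changes in the medians tip tumours that are nearly tied between centroids.

2. What should she add?

She should split all 760 by initial label and compute, per gene, reference = (sum of the K subtype means) / K, omitting Normal-like if sparse. She then subtracts this from the original log2 values and classifies again.

3. Why does that help?

Every tumour now contributes, and a few switched labels barely move the subtype means, so disagreement falls to around 1%.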